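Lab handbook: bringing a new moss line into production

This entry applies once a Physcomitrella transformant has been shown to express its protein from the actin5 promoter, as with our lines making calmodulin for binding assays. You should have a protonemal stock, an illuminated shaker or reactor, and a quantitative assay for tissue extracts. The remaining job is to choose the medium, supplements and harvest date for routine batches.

Cultures rich in caulonema can contain very different amounts of recombinant protein. Auxin induces these filaments and can boost production, whereas 1% glucose or sucrose induces them and can eliminate most of the product in two to three weeks. The first step therefore matters most.

1. Make Knop medium with microelements and 1 g/L MES, pH 5.5, and add no sugar. Illuminated moss fixes its own carbon, and glucose is unlikely to repay the lost protein with growth.
2. Start at least three cultures per condition at about 100 mg dry weight per litre, in the light. Replication separates treatment effects from flask variation.
3. Set untreated cultures against cultures receiving 10 µM of the auxin 1-naphthaleneacetic acid, because the benefit must be confirmed by assay. Expect little difference across 2–10 µM and nothing extra at 50 µM.
4. Compare dosing on day 3 with later dosing. An early start can matter considerably in fed-batch reactors, but may not in semi-continuous ones.
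5. Record tissue product, biomass and nitrate up to the planned harvest. Keep a sugar-free control beside any sugar treatment throughout, since the two may still look equal at one week.
6. Rank conditions using total yield = product per gram of fresh weight × harvested fresh weight. Auxin can leave less tissue, so concentration alone overstates its value.
7. Collect the moss at its measured product maximum. This tends to fall around days 7–9 in batch and fed-batch reactors, and can be much later in unsupplemented flasks. Treat nitrate depletion or brown medium as a prompt to assay, since adding nitrate may not preserve the product.

Support for omitting sugar is limited to one line, protein and promoter at 1% sugar. Repeat the comparison for weaker sugar or secreted products, and recheck both sugar and auxin with other promoters. Non-photosynthetic plant cultures still need their sugar.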